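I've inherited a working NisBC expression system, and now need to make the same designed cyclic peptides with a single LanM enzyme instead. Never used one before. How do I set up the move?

I'd start with ProcM, which tolerates very varied cores. Replace the nisin leader with a His-tagged ProcA leader, such as that of ProcA2.8, because each enzyme recognizes its own. Put the precursor and ProcM in pRSFDuet-1, and induce BL21(DE3) with 0.2 mM IPTG overnight at 18 °C. Include a cleavage site absent from your core, since NisP won't process the new leader.

Tags on the core are substrate too. A FLAG that NisBC accepts can prevent cyclization by ProcM, so if you have one, test the less charged HA alongside.

Try two or three designs alongside native ProcA2.8 and a no-enzyme control. Check dehydration by mass spectrometry and ring closure with N-ethylmaleimide after reduction.

Ring pattern and stereochemistry can change despite identical masses, so compare tandem spectra and HPLC retention with your NisBC products. If modification is incomplete, extend expression and swap any charged tags, then try LctM with its own leader.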